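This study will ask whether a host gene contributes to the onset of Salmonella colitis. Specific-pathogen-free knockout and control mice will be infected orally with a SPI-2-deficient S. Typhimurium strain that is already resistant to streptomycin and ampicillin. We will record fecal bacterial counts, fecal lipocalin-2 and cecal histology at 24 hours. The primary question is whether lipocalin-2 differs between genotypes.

The comparison requires inflamed controls, so all mice will receive one oral gavage of 20 mg ampicillin sodium salt in 50 µL sterile water, 24 hours before infection with 5 × 10^7 CFU. Customary streptomycin pretreatment can leave mice densely colonized by this mutant yet barely inflamed on day one, despite intact SPI-1. Groups will consist of littermates, because microbiota differences can imitate a genotype effect.

Evidence for this regimen comes from small groups at one institution, so we will first pilot it in our control mice with the actual strain. We will proceed if lipocalin-2 is low just before infection and well above 200 ng/g at 24 hours, with about 10^9 CFU/g feces and histological colitis.

The primary analysis will compare log10 lipocalin-2 between genotypes, accounting for litter and cage. Bacterial counts will be reported separately and will not count as evidence of inflammation. If controls are colonized but uninflamed, we will review the pretreatment before drawing conclusions about the gene. Data obtained with different pretreatments will not be pooled.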